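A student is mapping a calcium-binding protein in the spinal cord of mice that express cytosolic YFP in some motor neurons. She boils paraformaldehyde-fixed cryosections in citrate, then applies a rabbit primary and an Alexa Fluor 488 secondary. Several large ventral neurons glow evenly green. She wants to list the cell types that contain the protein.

**What would a quick reading get wrong?** It would credit the antibody with light that could all be YFP.

**Wouldn't boiling have removed YFP?** In fixed zebrafish retina, YFP can withstand heating that quenches GFP, and borohydride too. Laboratories report mixed outcomes, so mouse cord needs its own check.

**How should she proceed?** She should move the target to far-red and include a same-line control without primary. She can reclaim green only if boiled, unstained transgenic sections look as dark as boiled non-transgenic ones at her staining exposure.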